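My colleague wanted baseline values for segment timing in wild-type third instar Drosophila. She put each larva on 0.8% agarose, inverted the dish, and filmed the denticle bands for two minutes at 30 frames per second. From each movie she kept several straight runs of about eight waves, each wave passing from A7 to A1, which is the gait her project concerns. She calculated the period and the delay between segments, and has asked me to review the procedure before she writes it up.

I first checked whether undisturbed larvae supply enough consecutive cycles. That becomes a problem when the target is backward crawling, because spontaneous retreats seldom last beyond two waves. In that case, one ties a single filament of dental floss around the thorax and leaves it on to induce bouts of 3–10 backward waves.

Her waves, however, travel from A7 to A1, or tail to head. This is forward crawling, which larvae sustain unprompted, and her runs are long enough. A tie would only disrupt the gait she wants, so her recording procedure should stand.

The usual analysis applies. She should take segment lengths from adjacent denticle bands, find the dominant frequency f in A7, and report 1/f as the period, which should be around a second. For each segment significantly coherent with A7 at f, the delay is its unwrapped phase in degrees divided by 360f. The magnitude of the slope of delay against segment number gives the intersegmental delay. If her calculation follows those steps, she can write it up.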